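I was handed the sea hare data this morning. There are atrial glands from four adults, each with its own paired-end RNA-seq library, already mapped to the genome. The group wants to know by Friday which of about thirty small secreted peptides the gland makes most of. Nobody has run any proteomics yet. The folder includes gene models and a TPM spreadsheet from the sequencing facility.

Sorting that spreadsheet would be quick, but what did it count? It includes untranslated regions. If a tiny coding sequence has a long, heavily covered 3′ UTR, I could crown a peptide the animal hardly makes. I'll verify the coding boundaries, divide the bases aligned inside them by coding length, normalise to each library's summed coding depths, and rank the averages. Then I need to see where each front-runner's reads actually sit, especially over the mature peptide. This fix is sensible but unbenchmarked, so I'll suggest mass spectrometry as a check.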